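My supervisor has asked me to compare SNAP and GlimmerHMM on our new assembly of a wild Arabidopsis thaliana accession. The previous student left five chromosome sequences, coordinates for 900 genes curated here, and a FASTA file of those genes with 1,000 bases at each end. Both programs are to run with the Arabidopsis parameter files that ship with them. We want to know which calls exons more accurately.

That FASTA file makes me pause. If I were training on it, the flanks would feed each program's intergenic model, and I would need to try several lengths per program, since SNAP can lose considerable exon accuracy at a length that suits GlimmerHMM. But I am using the shipped parameter files. Their training is already done, and nothing in our export can alter it. An ordinary benchmark is all this needs.

1. I'll confirm that the curated coordinates refer to this assembly version, and that the models have sensible starts, stops and splice sites.
2. I'll run each program with its Arabidopsis parameters across all five chromosomes, giving both the same sequence with the same masking.
3. I'll convert the outputs to one coordinate convention, checking strands and whether the stop codon is included in the last exon. A mismatch there would make good terminal exons look wrong.
4. I'll restrict scoring to the span from each curated gene's start codon to its stop. Most of the plant's genes are missing from our list, so outside predictions cannot be counted as errors.
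5. I'll call a coding exon correct only if both boundaries agree. Dividing the correct count by the reference count gives sensitivity, and dividing it by the predicted count gives specificity.
6. I'll rank the programs on those exon figures, since that was the question, and list nucleotide and whole-gene scores separately. If the gap is small, I'll bootstrap over genes before naming a winner.

Because I am fitting and tuning nothing, all 900 genes can go into the evaluation. My report will give the software versions and parameter files, and mention that the developers' training sets may have included some of the same loci. The old FASTA file can stay as it is.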